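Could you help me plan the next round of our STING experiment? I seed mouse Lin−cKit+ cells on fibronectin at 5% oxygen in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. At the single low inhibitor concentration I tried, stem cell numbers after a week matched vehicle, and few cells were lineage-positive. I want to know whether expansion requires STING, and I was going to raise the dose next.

Raising the dose is the right next move. A negative result for an interferon-linked target can mislead in albumin-containing media such as SFEM, where differentiating cells release inflammatory cytokines that may cover for the blocked pathway. Your cells are already in albumin-free polyvinyl alcohol medium, so that concern does not apply and you need no second medium. The open question is whether you have inhibited STING at all.

1. Keep your culture conditions. Distribute each animal's cells across vehicle and a threefold concentration series extending above the compound's expected cellular potency. Match the solvent concentration throughout.

2. Start at 100,000 cells/ml and renew two-thirds of the medium every two to three days, adding fresh inhibitor so that exposure is maintained. Include a treatment known to reduce expansion, to show that the assay can register a loss.

3. Establish which doses block the target. Challenge spare wells with a STING agonist and measure TBK1 phosphorylation or interferon-response transcripts. Keep these wells out of the growth analysis.

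4. On days 3 and 7, use counting beads to enumerate Lin−Sca-1+cKit+CD150+CD48− cells. Record viability too, because general toxicity at the top doses can resemble a requirement.

5. At each dose, divide the treated count by the same animal's vehicle count. Average the log ratios and calculate a confidence interval, treating animals as the replicates.

6. Repeat with a chemically unrelated STING inhibitor at its lowest fully blocking dose.

If both compounds reduce yield at concentrations that just block signaling, you have evidence of dependence. A loss seen only far above those concentrations suggests off-target activity. If signaling is blocked and the interval excludes a meaningful loss, accept the negative result and report that STING activity is not detectably required for phenotypic expansion under these conditions. A statement about repopulating ability would need transplantation.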